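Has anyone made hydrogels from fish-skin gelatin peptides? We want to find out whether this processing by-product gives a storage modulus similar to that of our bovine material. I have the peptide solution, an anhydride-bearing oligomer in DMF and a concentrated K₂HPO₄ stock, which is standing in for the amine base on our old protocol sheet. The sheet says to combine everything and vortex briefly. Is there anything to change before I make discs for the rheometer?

Yes, hold the oligomer back. Concentrated phosphate produces a white precipitate in gelatin peptide solution, and cross-linking before it dissolves gives weak, patchy discs that you might blame on the fish. Mix just the peptide and the full phosphate dose thoroughly for at least 30 s, until completely clear. Then add an equal volume of oligomer solution, vortex for 5 s and mould promptly. Putting phosphate in last also risks trapping precipitate. Other gelatins may behave differently, so try a small tube first to confirm that yours does clear.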